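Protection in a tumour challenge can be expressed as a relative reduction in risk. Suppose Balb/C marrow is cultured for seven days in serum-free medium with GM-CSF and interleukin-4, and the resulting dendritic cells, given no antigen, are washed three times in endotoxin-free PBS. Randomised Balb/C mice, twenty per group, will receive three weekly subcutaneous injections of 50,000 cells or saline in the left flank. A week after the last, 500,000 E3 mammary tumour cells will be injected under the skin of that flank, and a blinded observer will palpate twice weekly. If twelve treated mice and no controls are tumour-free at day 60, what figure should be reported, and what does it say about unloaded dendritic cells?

We start with the risks: tumours develop in 8 of 20 treated mice and 20 of 20 controls, giving a relative risk of 0.40.

Could the cells have carried an unintended antigen? Calf serum proteins shared with cultured tumour cells could do that, but our dendritic cells are syngeneic, grown without serum and washed three times, so that route is effectively closed.

Next we consider the shared flank. Leftover inflammation, or surviving dendritic cells collecting tumour antigen, would have to eliminate half a million tumour cells in most mice. Yet we give only 50,000 cells per dose, without adjuvant, and wait a week, by which time most will have died or migrated and the injection reaction should have subsided. A local contribution is possible, but it is unlikely to dominate, and would still be an effect of the cells, since controls receive the same needle injury.

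We should report a 60% relative reduction in tumour risk at day 60, with a rough 95% interval of 30 to 80%. Unloaded dendritic cells gave substantial protection in this model without deliberate antigen loading. The mechanism remains open, and we would need an opposite-flank challenge before also calling the protection systemic.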